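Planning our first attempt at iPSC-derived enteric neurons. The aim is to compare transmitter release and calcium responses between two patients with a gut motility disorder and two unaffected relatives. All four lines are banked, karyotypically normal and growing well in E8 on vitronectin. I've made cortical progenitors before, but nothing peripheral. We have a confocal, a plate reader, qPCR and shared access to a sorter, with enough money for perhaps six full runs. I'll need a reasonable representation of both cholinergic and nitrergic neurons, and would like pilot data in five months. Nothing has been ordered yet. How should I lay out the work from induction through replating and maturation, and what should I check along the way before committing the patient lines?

I'd follow Barber, Studer and Fattahi (Nature Protocols, 2019), piloting one relative's line first.

1. Induce vagal crest over 12 days with SB431542, CHIR99021 and brief BMP4, adding 1 µM retinoic acid from day 6. Titrate CHIR, the touchiest variable.
2. Check SOX10, HOXB3 and HOXB5. Aim for over 60% CD49d-positive cells, sorting if lower. Freeze spares.
3. Grow spheres with FGF2 and CHIR until day 15, then replate on polyornithine/laminin/fibronectin with 25 ng/mL GDNF and 100 µM ascorbate.
4. Around days 40 to 60, confirm PHOX2B, ChAT, nNOS, calcium responses to KCl and DMPP, and detectable acetylcholine and nitric oxide release. Extend maturation if nNOS lags.

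Budget two overlapping pilots, three staggered runs of all four lines starting by month three, and one spare.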